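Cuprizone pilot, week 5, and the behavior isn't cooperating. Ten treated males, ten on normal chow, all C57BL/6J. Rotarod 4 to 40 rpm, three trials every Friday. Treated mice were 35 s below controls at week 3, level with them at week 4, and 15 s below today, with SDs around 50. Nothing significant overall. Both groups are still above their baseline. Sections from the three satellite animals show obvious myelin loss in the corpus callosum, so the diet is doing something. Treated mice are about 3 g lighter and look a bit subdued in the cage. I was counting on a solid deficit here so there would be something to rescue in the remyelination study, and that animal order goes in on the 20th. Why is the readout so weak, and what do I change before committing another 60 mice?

The standard rotarod is probably the wrong readout. Cuprizone can strip the corpus callosum while leaving simple, practiced locomotion largely intact, so deficits are often small and inconsistent. Weekly practice may mask them further. Your fluctuations also fit noise: with SDs of 50 and ten per group, each difference has a standard error of about 22 s. Detecting even a 25 s deficit would take about 64 mice per group, and a partial rescue far more.

Before the 20th, I would do the following.

1. Make histology the primary endpoint. Perfuse about half of each group at week 5 to 6 and quantify myelin and mature oligodendrocytes, blind, at matched callosal levels. Use that variance to size the study.
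2. Return the remaining treated mice to normal chow and collect them with controls one to two weeks later. Spontaneous remyelination is fast, so you need a time when recovery is still incomplete and treatment can visibly accelerate it.
3. If you can borrow complex running wheels with irregularly spaced rungs, try them on those remaining mice. They are more sensitive to cuprizone, though the usual two weeks on regular wheels beforehand may overrun your deadline. Foot slips on a narrow beam or irregular ladder are quicker to pilot, but less established. Running can itself affect remyelination, so give all groups equal access.
4. Keep recording weight. A 3 g gap and mild quietness are typical on cuprizone, but lighter mice can do better on the rod while malaise makes them worse. Testing after withdrawal reduces both confounds.

Order the 60 if a histological rescue answers your question, allowing for normal chow controls, a group collected at withdrawal, and vehicle and treatment groups. If functional rescue is essential, delay until a pilot shows a deficit that outlasts withdrawal, and consider 12 weeks of cuprizone, after which remyelination is much slower.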